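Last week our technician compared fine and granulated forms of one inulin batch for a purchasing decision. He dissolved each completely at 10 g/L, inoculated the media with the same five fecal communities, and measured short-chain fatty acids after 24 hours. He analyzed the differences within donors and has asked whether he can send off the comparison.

Send the paired comparison as it is, with its confidence interval. Particle size needs extra controls when solids remain in the culture. Even non-nutritive ones can slightly increase acid output, finer ones more so, including after a day in 5% glucose. Labs differ on this, so with insoluble fiber he should check by adding inert beads of varied size and mass to sugar-containing medium. Both inulin grades, however, were fully dissolved before inoculation. No grains remained to influence the bacteria, and beads would add nothing to this decision.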